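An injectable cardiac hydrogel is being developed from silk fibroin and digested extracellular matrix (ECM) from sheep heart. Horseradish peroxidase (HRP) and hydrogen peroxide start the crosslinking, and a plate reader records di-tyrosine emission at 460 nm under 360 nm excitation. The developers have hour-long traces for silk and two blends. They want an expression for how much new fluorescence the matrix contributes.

Most people would first subtract the starting reading. To see what that yields, write an ECM well's signal as

F(t) = F(0) + G(t) − L(t),

where G is fluorescence gained through crosslinking and L is background lost. Subtraction leaves G − L, which can be negative. The main loss requires both reagents and grows with peroxide dose, so a no-peroxide blank cannot supply L.

Therefore, record ECM alone at each blend's concentration, with identical HRP and peroxide. Locate the averaged trace's minimum, tmin. If L changes little afterward, then

E(t) = F(t) − F(tmin) ≈ G(t) − G(tmin).

This holds from tmin onward, leaving earlier crosslinking unresolved. Report D = F(0) − F(tmin) separately.

Subtract F(0) from silk and blend traces to obtain S(t) and B(t). Independent components would give roughly B = S + E − D. Plot B against S + E, remembering that an excess could reflect either silk reducing the loss or additional crosslinks.

The dip lasts about ten minutes in meniscus ECM, but evidence is limited to that source. If heart ECM shows none, ordinary subtraction suffices.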